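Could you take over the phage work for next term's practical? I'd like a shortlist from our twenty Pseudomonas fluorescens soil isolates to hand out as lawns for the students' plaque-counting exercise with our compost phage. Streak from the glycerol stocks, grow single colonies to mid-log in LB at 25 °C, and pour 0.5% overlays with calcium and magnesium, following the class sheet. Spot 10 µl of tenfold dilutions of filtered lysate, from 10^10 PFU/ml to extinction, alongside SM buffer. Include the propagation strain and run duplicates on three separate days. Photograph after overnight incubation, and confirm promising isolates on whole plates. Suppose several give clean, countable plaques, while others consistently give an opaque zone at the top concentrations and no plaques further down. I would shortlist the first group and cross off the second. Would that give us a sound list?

What the students need is a lawn on which this phage makes separate, countable plaques under class conditions, so I'll judge the list against that.

The opaque zones are the obvious thing to question. The top spot delivers about 10^8 phage, enough to damage a lawn through lysis from without or abortive infection, and the lysate could also carry bacteriocins or enzymes that pass through the filter. Alternatively, those isolates might support weak infection or become lysogens. These explanations would matter if I were describing host range, but they all give the same practical outcome here. An isolate that consistently shows no plaques on dilution gives students nothing to count, so crossing it off doesn't require knowing why.

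Could the series skip a countable window? Tenfold steps taken to extinction make that unlikely, and the propagation strain shows that the lysate and dilutions are working. Another temperature or softer agar might coax plaques from a rejected isolate, but the screen follows the class sheet, and several usable hosts would already be available. Growth at 25 °C suits P. fluorescens, and the divalent cations should support adsorption.

I also wonder whether anything in the first group could be falsely promising. Carried-over inhibitors fade with dilution instead of forming discrete plaques, and plaques from a resident prophage should also appear away from the lysate spots. Small spots can flatter countability, but the whole-plate confirmation tests the format students will use. Plating efficiency may differ among hosts, giving different apparent titres, yet your dilution series will already show which dilutions suit each one. Three separate days should expose unreliable lawns.

I would go ahead as planned, shortlisting the isolates with clean plaques confirmed on whole plates and crossing off the others. I'm confident that this gives a sound list for the practical. The remaining risk is losing an isolate that could work under other conditions, which costs the class essentially nothing.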